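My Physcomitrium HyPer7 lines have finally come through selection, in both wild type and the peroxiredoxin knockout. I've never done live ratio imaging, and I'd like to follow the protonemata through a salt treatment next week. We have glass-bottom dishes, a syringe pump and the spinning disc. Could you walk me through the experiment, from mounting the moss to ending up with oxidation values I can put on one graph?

First check that the spinning disc can excite at 405 and 488 nm with the same green emission filter, around 525/50. This week, plant protonemata in a very thin layer of BCD agar on the dishes, so they anchor along the glass over five to seven days. Include untransformed moss for autofluorescence.

On the day, perfuse liquid medium at about 0.5 mL/min, with suction to waste, and let the moss settle for 30 minutes. Time the tubing delay with dye beforehand. Use a 20x objective, low power and 100 to 300 ms exposures, check for saturation on a spare peroxide-treated dish, then lock the settings.

Image every 30 seconds, recording ten minutes of baseline and 30 to 60 minutes in medium with 150 to 250 mM NaCl. Finish with fresh 10 mM DTT at pH 7, a thorough wash and 10 mM peroxide, each to a plateau. Aim for five dishes per genotype, plus medium-only runs, since illumination itself can oxidise HyPer7 in green cells. DTT can paradoxically oxidise the sensor in tissue with altered redox balance. This may not apply to moss, but check on spare dishes that it lowers the ratio relative to medium in both lines.

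In Fiji, subtract background and calculate R as 488/405. The oxidised fraction is (R − Rred)/[(R − Rred) + k(Rox − R)], where k is oxidised divided by reduced 405 intensity. Plot the mean and spread across dishes against time. If DTT fails to lower the ratio or gives no stable minimum, plot R over the wild-type baseline for both lines instead.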